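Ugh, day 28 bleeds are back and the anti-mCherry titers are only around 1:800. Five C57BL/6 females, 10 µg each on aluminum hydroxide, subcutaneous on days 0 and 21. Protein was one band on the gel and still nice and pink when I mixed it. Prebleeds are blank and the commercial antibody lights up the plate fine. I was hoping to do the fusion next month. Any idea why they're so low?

Most likely they just need more stimulus. Two 10 µg doses of a small soluble protein on alum is mild for C57BL/6 mice, and seven days after boosting is slightly early. Rebleed around day 35.

Poor adsorption is the other suspect, especially if you used PBS, since phosphate competes for the gel. Spin a mock dose and assay the supernatant. If well over 30% is free, switch to Tris-saline. If your buffer has little salt, try about 140 mM NaCl in the next dose, since low salt may weaken alum even when binding is good.

Boost around day 42 with 25 µg on alum plus 10 to 20 µg CpG 1826, and bleed ten days later, aiming above 1:10,000. Rest the best mouse at least three weeks from that boost, then give adjuvant-free protein three to four days before fusion. Start a few BALB/c now as insurance.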